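A treatment can change a measurement by acting on the machinery that produces the signal. For example, degrading the gene-activating cofactors CBP and p300 can unexpectedly raise the output of an introduced gene. When that gene's protein is assayed for chromosome binding, the surplus may conceal weaker binding by each molecule. A step assumed to be constant has moved with the treatment.

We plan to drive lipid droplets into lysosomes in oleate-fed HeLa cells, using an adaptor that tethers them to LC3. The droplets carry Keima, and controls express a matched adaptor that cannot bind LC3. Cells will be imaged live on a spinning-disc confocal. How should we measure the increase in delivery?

Here too, the treated cells supply part of the assay, and any change in their contribution will be read as a change in the process. Tethering corresponds to cofactor removal, and the acidification that switches Keima corresponds to protein production. The direction is particular to this system: lipid loading probably weakens acidification, making a good tether look mediocre. Protein levels can be matched by adjusting an inducer, but here we must measure what the reporter misses.

Keima may undercount most in induced cells, even after passing a pH 4.5 clamp test, which supplies the acid artificially.

1. Set one cutoff at the 99th percentile of droplet 560/440 ratios in neutralised cells.
2. In each condition, identify droplets enclosed by tagged LAMP1 in three dimensions, without requiring LysoTracker staining.
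3. Measure the fractions of enclosed (s), free (b) and all (p) droplets above the cutoff. Estimate the fraction inside lysosomes as (p − b)/(s − b), or use enclosure counts if s approaches b.
4. Check for exocytosis by measuring surface LAMP1 and triglyceride in cells and serum-free medium after about six hours. If cargo leaves, images understate cumulative delivery.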